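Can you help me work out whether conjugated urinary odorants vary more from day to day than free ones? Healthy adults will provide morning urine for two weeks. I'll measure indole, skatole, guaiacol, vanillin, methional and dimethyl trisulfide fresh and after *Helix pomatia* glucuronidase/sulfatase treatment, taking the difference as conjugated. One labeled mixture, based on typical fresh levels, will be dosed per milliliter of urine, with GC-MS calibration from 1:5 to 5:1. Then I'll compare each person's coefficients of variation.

Settle the treated spikes first, or your comparison will mix daily variation with error from readings beyond calibration. Even methional and dimethyl trisulfide, which lack obvious conjugation sites, typically go up ten- to fifteenfold. Similar structures are no guide either, as skatole roughly triples while indole rises about 600-fold.

1. Plan a pilot on one urine, with a fresh aliquot, a treated aliquot, an aliquot incubated without enzyme, and an enzyme-in-buffer blank.

2. Keep your mixture for fresh urine. For treated urine, first try a second mixture in which each spike = expected untreated concentration × urine aliquot volume × fold rise. Use 10 to 15 for the sulfur compounds, 600 for indole and guaiacol, 10 for vanillin and 3 for skatole.

3. Combine 10 mL of urine with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (over 100,000 glucuronidase units/mL), and leave it for 15 hours at 37 °C. Use 50 mL for fresh measurements.

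4. Add the standards, then stir for 30 minutes with dichloromethane, using 25 mL for fresh and 10 mL for treated urine. Distill by solvent-assisted flavor evaporation at 50 °C, re-extracting the fresh aqueous distillate with dichloromethane. Dry, concentrate to 100–200 µL and analyze.

5. Adjust and repeat until the pilot ratios fit the calibration. If the enzyme-free aliquot rises, correct for it or incubate more briefly. Subtract a high blank or change enzyme. Otherwise, no correction is required.

6. Run the series, budgeting for repeats, since treated concentrations span about two- to twentyfold between people. Rerun out-of-range days, because dropping them would understate variation.

7. Calculate each person's standard deviation divided by the mean, separately for fresh values and treatment increments. The urinary precursors of methional and dimethyl trisulfide are unidentified, so present the variation in their increments as variation in material released or formed by treatment.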